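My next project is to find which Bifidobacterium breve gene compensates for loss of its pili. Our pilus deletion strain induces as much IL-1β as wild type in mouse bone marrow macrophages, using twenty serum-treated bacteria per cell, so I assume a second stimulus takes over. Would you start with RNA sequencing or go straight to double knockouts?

There may be no compensation to explain. Macrophages might swallow more of the mutant, offsetting weaker stimulation by each bacterium. Compare both strains with and without serum treatment, measuring IL-1β and counting internal bacteria by two-color staining before and after permeabilization. Include cytochalasin D alongside untreated wells, confirming that it stops both strains entering. You need this control because external bacteria can also elicit IL-1β, and serum coating can reduce it. If more mutant enters and blocking lowers release, pursue a masked pilus contribution first. If release is unchanged, do not blame uptake.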